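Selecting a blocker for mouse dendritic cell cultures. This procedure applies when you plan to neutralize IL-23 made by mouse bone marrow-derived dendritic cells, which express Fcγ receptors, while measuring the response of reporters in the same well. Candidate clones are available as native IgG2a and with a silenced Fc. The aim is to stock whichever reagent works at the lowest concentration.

1. Titrate matched native and silenced antibodies both in co-culture and premixed with conditioned medium. Premixing hides wild-type anti-IL-23 IgG1's roughly tenfold advantage with human THP-1 producers. If that advantage comes from receptor-bound antibody intercepting freshly secreted cytokine, mouse cells could show it too.

2. Use one reporter line, one plate per pair and an isotype control, so that differences reflect the Fc.

3. Span both plateaus, because either IC50 may move.

4. If only co-culture separates the formats, choose there, in the format you will stock. Otherwise, choose by premix.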